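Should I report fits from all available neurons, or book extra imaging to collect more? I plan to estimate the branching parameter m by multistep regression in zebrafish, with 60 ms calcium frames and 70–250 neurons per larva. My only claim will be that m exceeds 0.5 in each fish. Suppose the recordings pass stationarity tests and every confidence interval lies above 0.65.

Many would worry that drift inflates your estimates, but your stationarity tests address that.

The uneven sampling looks more troubling, because a score that follows sample size can invent differences between animals. Summing a fixed subset of neurons into slow frames does bias m downward, severely below roughly 100 cells in one model. Your sparsest fish may well read too low, which would matter if you were ranking them.

However, you are only claiming a minimum. An underestimate that already clears 0.5 would clear it by more once corrected. Skip the extra imaging, use all your neurons, and report each estimate with its interval and frame duration as support for that lower limit.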